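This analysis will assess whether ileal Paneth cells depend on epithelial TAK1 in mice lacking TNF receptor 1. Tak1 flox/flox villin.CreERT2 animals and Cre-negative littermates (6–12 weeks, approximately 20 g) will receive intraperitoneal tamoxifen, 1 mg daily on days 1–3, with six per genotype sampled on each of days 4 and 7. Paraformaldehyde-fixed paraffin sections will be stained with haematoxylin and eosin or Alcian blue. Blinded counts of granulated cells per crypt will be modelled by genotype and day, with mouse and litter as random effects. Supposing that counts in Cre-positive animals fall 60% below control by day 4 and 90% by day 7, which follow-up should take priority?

I'll start by comparing rates. Paneth cells live roughly one to two months, so stopping their replacement completely would remove only about 2–3% a day. That gives perhaps 5–10% by day 4 and 10–20% by day 7, against the supposed 60% and 90%. Failed differentiation is much too slow. Existing cells must be dying or losing the granules by which I recognise them.

Could activated Cre be responsible? The littermates control for tamoxifen but not for recombinase, and villin-CreERT2 can cause transient DNA damage in crypts. That mainly affects dividing cells, however, and here it would have to remove nine in ten long-lived, non-dividing cells within six days of starting an ordinary dose of about 50 mg/kg. I find that unlikely. A tamoxifen-treated Cre-positive group with wild-type Tak1 on the same receptor-null background is a reasonable supporting control, but it wouldn't be my priority.

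Degranulation is the stronger alternative because it is fast enough. Paneth cells can empty within minutes to hours of inflammatory stimulation, and neither stain reliably identifies an empty one. They normally refill over roughly a day or a few days, so a deepening deficit would need sustained discharge or defective granule production. That is possible in injured mucosa, but TAK1's role in cell survival makes real loss more likely. Removing TNF receptor 1 still leaves oxidative and Toll-like receptor routes to death.

I would therefore first look directly for Paneth cell death, using the existing blocks and an added harvest around days 2–3. I'd combine lysozyme staining and a granule-independent identifier, such as defensin RNA in situ hybridisation, with TUNEL and cleaved caspase-3, adding electron microscopy on freshly fixed tissue. I expect dying cells followed by true depletion, supporting a TAK1 requirement independent of TNF receptor 1. Necrotic morphology without caspase activation would then justify testing RIPK3, whereas surviving empty cells would redirect me to secretion.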